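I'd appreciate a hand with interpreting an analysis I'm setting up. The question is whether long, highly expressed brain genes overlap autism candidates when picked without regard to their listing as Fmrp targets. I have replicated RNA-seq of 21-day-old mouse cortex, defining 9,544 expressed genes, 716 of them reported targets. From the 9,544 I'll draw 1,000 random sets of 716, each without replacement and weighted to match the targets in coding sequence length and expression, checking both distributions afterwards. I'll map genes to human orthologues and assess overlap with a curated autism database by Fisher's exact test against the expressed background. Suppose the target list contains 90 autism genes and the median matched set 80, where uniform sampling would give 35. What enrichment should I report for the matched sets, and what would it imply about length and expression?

The straightforward reading is that the matched sets are enriched about 2.3-fold (80/35), compared with about 2.6-fold (90/35) for the targets.

What might undo this is that your sampling pool includes the 716 targets, and weighting will draw them more often than their 7.5% share. That would matter if you were asking whether nontargets alone are enriched, or whether Fmrp binding has an independent effect. But you are asking about genes picked without regard to target status, so the targets belong in the pool. Removing them would select on that very status and strip out many of the longest, most highly expressed genes.

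The straightforward reading therefore holds. Report a median enrichment of about 2.3-fold, with the central 95% range across the 1,000 draws, and give the fraction of draws reaching 90 to show how unusual the target list is. Selecting on length and expression alone reproduces most of the targets' excess overlap with autism candidates, 45 of 55 genes or about 80%.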